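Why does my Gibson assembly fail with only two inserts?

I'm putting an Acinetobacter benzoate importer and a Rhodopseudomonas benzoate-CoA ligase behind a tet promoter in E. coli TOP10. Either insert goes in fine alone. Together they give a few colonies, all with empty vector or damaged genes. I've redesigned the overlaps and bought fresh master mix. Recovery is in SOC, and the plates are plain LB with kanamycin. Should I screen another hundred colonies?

Try making the plasmid bigger. Your assembly may be working and then killing its recipients. The promoter probably leaks, and yeast extract contains traces of benzoate derivatives, so the two proteins could strand the cell's CoA as benzoyl-CoA.

Add a third insert encoding something that consumes it, such as biphenyl synthase, to the same reaction. Even a poor catalyst may free CoA quickly enough. Then confirm that import and ligase activity both remain.

This explanation is likely but unproven. Better recovery of your original construct using defined medium throughout would support it.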